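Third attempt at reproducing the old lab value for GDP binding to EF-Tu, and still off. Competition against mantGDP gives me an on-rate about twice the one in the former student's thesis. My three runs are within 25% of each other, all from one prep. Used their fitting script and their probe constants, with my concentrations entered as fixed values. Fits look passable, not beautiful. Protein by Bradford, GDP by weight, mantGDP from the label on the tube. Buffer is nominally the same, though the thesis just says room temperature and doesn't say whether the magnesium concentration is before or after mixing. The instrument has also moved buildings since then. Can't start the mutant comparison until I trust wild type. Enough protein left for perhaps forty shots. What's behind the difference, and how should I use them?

My best bet is that the borrowed probe constants or the fixed concentrations don't match your experiment. Competition measures GDP binding relative to mantGDP binding, so errors in either pass straight into your answer, and repeats won't reveal them. Twofold is also a modest disagreement, and the thesis could be the one that's off.

Check the stocks first, which costs no protein. Use 13,700 per molar per cm at 253 nm for GDP and about 5,700 at 355 nm for mantGDP, and check purity by HPLC if you can. MantGDP that is weaker than its label makes GDP look too competitive, whereas water in weighed GDP does the opposite. Confirm that the script expects concentrations after mixing, since a one-to-one dilution is an easy source of a factor of two.

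Temperature and magnesium come next, and temperature is the likeliest effect of the move. Thermostat at 20 or 25 °C and put the same magnesium concentration in both syringes. Bradford error matters mainly if nucleotide is being depleted, so keep mantGDP in at least fivefold, preferably tenfold, excess.

I'd spend four shots on setup, then twelve on mantGDP alone, in triplicate at about 1, 2, 4 and 8 µM with 0.1 to 0.2 µM protein, all after mixing. The slope of observed rate against concentration is your own probe on-rate. Use twelve more at 2 µM mantGDP with 1, 2, 4 and 8 µM GDP. Both nucleotides dissociate slowly, so this slope gives the GDP on-rate without the script or probe constants. Use six to test the other reading of the magnesium concentration, and keep six spare. Allow for priming volume, dropping to duplicates if necessary.

If the slope agrees with the thesis, your fixed inputs were the problem. If it confirms your higher value, adopt that as your baseline and check it with a fresh wild-type prep made alongside the mutants. That comparison needs matched conditions more than it needs the old number.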